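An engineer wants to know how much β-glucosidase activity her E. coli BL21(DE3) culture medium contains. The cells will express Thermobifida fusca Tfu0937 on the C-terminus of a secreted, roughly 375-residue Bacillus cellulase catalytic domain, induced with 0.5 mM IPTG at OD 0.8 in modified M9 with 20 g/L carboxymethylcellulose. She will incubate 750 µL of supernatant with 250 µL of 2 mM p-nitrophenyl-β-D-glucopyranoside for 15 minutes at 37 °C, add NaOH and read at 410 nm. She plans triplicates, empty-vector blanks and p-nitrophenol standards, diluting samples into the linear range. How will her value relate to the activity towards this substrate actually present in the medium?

β-Glucosidase cleaves the colourless substrate to release one p-nitrophenol per molecule. NaOH stops the reaction and converts the product to yellow p-nitrophenolate, so standards treated in the same way turn absorbance at 410 nm into an amount of product. Empty-vector blanks account for medium colour, spontaneous hydrolysis and host background, while dilution into the linear range keeps the signal proportional to active enzyme.

The large cellulase domain could affect how well Tfu0937 folds, is exported or admits substrate. That would matter if she were inferring total expression or the activity of unfused Tfu0937. Here, however, any misfolded, retained or hindered enzyme really does contribute less activity to the medium, and the assay reports that correctly. The fusion creates no gap between what she measures and what she wants to know.

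Her value should therefore match the activity actually present, within ordinary experimental error, under her conditions of 0.5 mM substrate, 37 °C and the pH of the reaction mixture. To express it, she should divide the blank-corrected micromoles of p-nitrophenol by 15 minutes and by 0.75 mL, then multiply by any dilution factor. This gives units per millilitre of supernatant, where one unit releases 1 µmol per minute. For example, 0.045 µmol from an undiluted sample corresponds to 0.004 U/mL, or 4 U/L.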